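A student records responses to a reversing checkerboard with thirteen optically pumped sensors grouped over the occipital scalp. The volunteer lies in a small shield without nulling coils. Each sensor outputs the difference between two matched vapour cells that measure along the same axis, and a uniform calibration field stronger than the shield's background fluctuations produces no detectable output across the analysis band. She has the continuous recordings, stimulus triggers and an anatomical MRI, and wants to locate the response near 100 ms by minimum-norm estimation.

**1. When does a small array need uniform fields projected out of its data, and does this one?**

The need arises when clustered magnetometers pick up strong, nearly uniform interference that survives reference regression. First-order homogeneous field correction then multiplies the data and lead field by M = I − N pinv(N), where N holds the sensors' unit orientations. It may cost about half the sensor amplitude and still improve the signal-to-noise ratio (SNR), because proportionally more noise is removed.

Her sensors, though, are well-balanced gradiometers. A uniform field reaches both cells equally and cancels in the difference, as the calibration confirms. The interference that the correction targets never enters her channels. Applying the magnetometer projection would discard three of thirteen dimensions, including any visual signal in them, so she should proceed without it.

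**2. How should she obtain the source map?**

She should notch out mains frequencies, apply a band-pass suited to the visual response, and remove bad channels. Next she should epoch around the reversals, reject trials with blinks or movement, estimate the noise covariance from the baselines, and average.

The forward model must describe what the sensors measure, so each channel's lead field is the predicted field at one cell minus that at the other. She can then whiten the data and lead field and compute the minimum-norm estimate. With no spatial components removed, the rank equals the number of good channels.

**3. How should she judge the result?**

She should fix a peak window and a prestimulus baseline beforehand, then calculate SNR = |peak mean − baseline mean| / baseline standard deviation at both sensor and source levels. The maximum should fall plausibly within visual cortex. She should also plot the norm of each cortical location's lead field. Where this sensitivity is low, particularly at the rim of the array, tiny estimates with tiny variance can look more convincing than they are.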